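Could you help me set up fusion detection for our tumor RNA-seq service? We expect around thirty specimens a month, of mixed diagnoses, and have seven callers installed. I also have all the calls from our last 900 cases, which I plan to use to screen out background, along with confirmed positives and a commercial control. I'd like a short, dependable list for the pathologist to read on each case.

Start by listing known pathogenic pairs and exempting them from every filter when at least two callers agree. Otherwise, a real fusion that looks common in your old calls can be thrown away despite strong agreement. This rests on one synthetic-control pair, and how often it affects patients is unknown.

For everything else, require three votes on the unordered pair. Drop pairs seen in over 10% of old cases, same-strand neighbors under 200,000 bases apart, and calls where no caller reaches four reads. Make sure your commonest driver is below that frequency. Review listed single-caller hits separately, and independently confirm anything rescued.

Unlisted drivers are still at risk, so compare your positives and diluted control before filtering, after filtering, and with the exemption added. Use frequency, spacing and reads to assign each loss to its filter.

If frequency is responsible, list the pair and see who called it historically. Should one caller dominate, try rebuilding the table from agreed calls. That may not work, so retest every positive without the exemption. Then switch it back on for service.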